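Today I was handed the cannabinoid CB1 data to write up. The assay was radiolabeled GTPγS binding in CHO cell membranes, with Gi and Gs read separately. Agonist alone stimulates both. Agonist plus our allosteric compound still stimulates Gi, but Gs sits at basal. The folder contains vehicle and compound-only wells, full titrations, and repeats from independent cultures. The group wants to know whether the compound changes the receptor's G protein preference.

One partner drops out under one ligand combination, so I should ask whether anything besides the ligands could do that. It can happen when a purified receptor is assayed in detergent, where a single coupling may fail while the others look healthy. With data of that kind, I would want the comparison repeated in lipid before calling it selectivity.

Here, though, the nucleotide binding took place in CHO membranes. The receptor met its ligands and G proteins in a bilayer, so there is no missing lipid to restore, and I have no reason to request a reconstitution.

I'll analyze it in the ordinary way. For each G protein, I'll fit the titrations, confirm that the ligands reached saturation, and compare treatments with vehicle by Dunnett's test, counting independent cultures as replicates. I'll also estimate the difference between agonist alone and agonist plus compound, with its confidence interval. If Gs clearly falls while Gi holds, I'll write that the compound shifts CB1 coupling toward Gi in these membranes.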